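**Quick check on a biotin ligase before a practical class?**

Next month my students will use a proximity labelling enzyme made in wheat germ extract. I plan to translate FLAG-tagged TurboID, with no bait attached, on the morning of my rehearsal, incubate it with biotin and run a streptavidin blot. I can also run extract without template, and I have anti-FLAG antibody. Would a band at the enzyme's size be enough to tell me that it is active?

Yes, provided the band stands above your no-enzyme control.

The enzyme for which this check misleads is unfused AirID. Whether made in wheat extract or purified from E. coli, it shows no detectable biotin on itself even when active, so it has to be tested on a substrate carrying an acceptor peptide. You are making fresh cell-free TurboID, which does label itself. Your plan is sound.

1. Set up the TurboID translation and the no-template reaction from the same extract. The second reaction shows which signals come from the extract, which can contain naturally biotinylated proteins.

2. Add the same amount of biotin to both and incubate them together, using the time and temperature you intend for the class. That way the rehearsal tests what the students will actually do.

3. Stop both reactions in SDS sample buffer, heat them and load equal volumes beside a size marker. Prepare duplicate lanes for the antibody.

4. Transfer the proteins and block with BSA, since milk contains biotin that can interfere. Probe one set of lanes with streptavidin and the other with anti-FLAG.

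5. Locate TurboID, at roughly 35 kDa plus its tag, on the FLAG blot. Compare the streptavidin signal at that position with the no-template lane at the same exposure.

A clear excess there shows activity. If there is no FLAG band, look into the template and translation. If FLAG is present but the biotin signal is missing, check the biotin and detection reagents and repeat, because with this enzyme you should expect a band.

The result does not establish that a later bait fusion will label only its partners, so give any interaction exercise its own negative controls. For your present question you need no extra substrate. When the TurboID band exceeds the control, go ahead with that template and extract for the class.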